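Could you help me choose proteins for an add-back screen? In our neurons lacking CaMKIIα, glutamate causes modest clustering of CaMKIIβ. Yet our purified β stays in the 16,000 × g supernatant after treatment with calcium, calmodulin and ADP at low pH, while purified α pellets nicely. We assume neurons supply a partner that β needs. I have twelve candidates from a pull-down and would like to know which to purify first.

The natural move is to add candidates to your existing assay, but β may need no partner. Its clusters largely remain suspended at 16,000 × g, probably owing to smaller size or lower density.

Test β alone first. Remove aggregates at 100,000 × g for 45 min at 4 °C, set up induced and non-induced reactions, and centrifuge both for 30 min at that same force and temperature. Calculate pellet/(pellet + supernatant). If induction raises this above the non-induced background, β clusters unaided, and your screen should instead ask which candidates modify that response.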